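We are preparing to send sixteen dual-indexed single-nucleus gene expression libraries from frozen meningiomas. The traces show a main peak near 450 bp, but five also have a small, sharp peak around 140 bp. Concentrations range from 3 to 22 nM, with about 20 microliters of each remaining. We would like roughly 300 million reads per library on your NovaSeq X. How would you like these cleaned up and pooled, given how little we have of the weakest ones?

Please clean up only the five libraries with the 140 bp peak, then pool all sixteen at equal molarity. That peak is most likely adapter dimer, which clusters preferentially on patterned flow cells and can take far more reads than the trace suggests.

- Bring each affected library to 50 microliters with EB and add 40 microliters of SPRIselect or AMPure XP (0.8x). Wash twice with fresh 80% ethanol, avoid overdrying, and elute in 15 microliters. Keep the supernatants until you have confirmed recovery, typically 70 to 80%.
- Rerun those traces, aiming for dimer below about 0.5% by molarity. Repeat the cleanup if a clear peak remains and the yield allows.
- Quantify all sixteen by qPCR, using dilutions made from 1 microliter and correcting for average fragment size.
- Pool about 25 fmol of each in a low-bind tube. That is 8.3 microliters at 3 nM or 1.1 microliters at 22 nM, so dilute the strongest first for accurate pipetting. Bringing the total to 200 microliters gives a 2 nM pool.

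Your weakest library holds about 60 fmol, so it should cover its share even after one cleanup and QC. If several of the affected five are near 3 nM, you can instead combine those by their main-peak molarity and clean them together. This reduces handling losses, although you cannot rebalance them individually afterward. Should one still fall short, three or four PCR cycles with P5 and P7 primers will usually rescue it, provided the dimer is removed first and the product is cleaned again.

Your target totals 4.8 billion read pairs. Two 25B lanes should cover that comfortably, whereas four 10B lanes would leave little margin. A shallow test run is worthwhile if even depth matters, so retain the leftovers for rebalancing.

Before pooling, confirm that all sixteen index pairs are unique. Send the pool on dry ice with the traces, concentrations, index list and kit version, which determines the read lengths.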